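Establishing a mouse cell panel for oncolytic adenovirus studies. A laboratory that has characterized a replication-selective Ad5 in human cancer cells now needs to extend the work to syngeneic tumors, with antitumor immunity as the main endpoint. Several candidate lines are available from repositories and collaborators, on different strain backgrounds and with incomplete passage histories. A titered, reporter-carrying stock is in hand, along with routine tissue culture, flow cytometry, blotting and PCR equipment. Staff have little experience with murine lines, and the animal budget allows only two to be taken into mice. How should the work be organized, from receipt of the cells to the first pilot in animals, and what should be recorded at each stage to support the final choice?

Work through identity, virus response, immune profile and growth in mice, letting E1A rather than the reporter decide which lines pass the virus screen. Quarantine arrivals, test for mycoplasma, confirm identity by mouse STR profiling and obtain rodent pathogen clearance. Freeze master and working banks, recording source, strain, sex, doubling time and passages since receipt.

Next, compare lines with A549 at 0 to 1,000 infectious units per cell. Blot for E1A at 24 and 48 hours, with an immediately washed control for carryover. Keep every line making new E1A, because infection can stall early, giving no fluorescence or killing, yet still provoke antitumor immunity. To establish what each line can model, record reporter positivity, hexon, genome copies at 4, 24 and 72 hours, and viability at five days. Titer progeny on 293 cells, because mouse lines often copy viral DNA yet yield little virus. CMT64 is a useful semipermissive benchmark.

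Measure MHC class I and PD-L1 with and without interferon gamma, and note trackable antigens, such as AH1 in CT26. Infection may raise MHC I and CD80, but test each line at about 100 infectious units per cell against mock, without gating on the reporter. Choose two lines using criteria agreed beforehand, favoring E1A expression and inducible antigen presentation over killing, ideally with contrasting reported immunogenicity.

Implant about five syngeneic mice per line, typically with 0.5 to 1 million cells subcutaneously, recording take, growth and ulceration. E1A doesn't guarantee a response, so pilot intratumoral virus against buffer at 50 to 100 cubic mm, following growth and sampling E1A at two days and T cells at seven to ten. Reporters can be immunogenic, so use reporter-free virus for definitive immune studies.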